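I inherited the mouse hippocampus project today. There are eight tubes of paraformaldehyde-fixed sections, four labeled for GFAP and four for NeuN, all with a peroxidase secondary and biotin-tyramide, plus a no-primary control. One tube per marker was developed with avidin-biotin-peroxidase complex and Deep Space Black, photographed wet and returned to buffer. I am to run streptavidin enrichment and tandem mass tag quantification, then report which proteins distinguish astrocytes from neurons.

My instinct is to shelve the two black tubes, since avidin could be covering their biotin. But that would leave three replicates per marker. Standard error goes as 1/√n, so mine would grow about 15%, and my 95% intervals about 30%. Tissue stained this way still enriches after hot SDS lysis, probably because avidin unfolds while the biotin stays covalently attached. All eight go in.

The lysis is what I must get right. I will sonicate each tube separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then hold it at 99 °C for an hour. After clarifying, matching protein inputs, reducing and alkylating, I will dilute to 2% SDS, capture, wash and digest on the beads. Each tube gets its own random channel.

Support for this is limited, so I want to see each black sample beside its own marker group in principal component analysis and a clustered heatmap. I will also compare raw totals and log ratios. A consistent shift beyond the scatter among unstained tubes would justify a staining covariate or exclusion.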